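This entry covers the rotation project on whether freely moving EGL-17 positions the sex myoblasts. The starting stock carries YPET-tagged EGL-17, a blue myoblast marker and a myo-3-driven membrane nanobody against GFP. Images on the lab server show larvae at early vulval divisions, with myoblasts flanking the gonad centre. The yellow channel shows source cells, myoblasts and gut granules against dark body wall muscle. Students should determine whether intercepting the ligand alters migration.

The dark muscle shows that this nanobody has caught no visible ligand, despite the compatible tag, so normal positions prove nothing.

1. Express EGL-15(5A) in body wall muscle instead, because this receptor isoform does capture EGL-17.
2. Confirm that muscles near the source gain fluorescence only with the receptor, since binding must be seen.
3. Verify lower ligand in correctly positioned myoblasts against stage-matched controls, because distance also changes uptake.
4. Score migration last. Expect only about half the cells to be misplaced, because the sink leaves some ligand available.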